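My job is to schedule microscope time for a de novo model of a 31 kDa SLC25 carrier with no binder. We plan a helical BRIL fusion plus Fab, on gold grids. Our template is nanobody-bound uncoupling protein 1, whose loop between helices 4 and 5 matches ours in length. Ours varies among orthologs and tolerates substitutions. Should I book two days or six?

Either booking assumes that the thing I align on holds still against the thing I want to see. If the connection bends, averaging sharpens the marker and smears its cargo, and extra images may help very little. Here the Fab would drive alignment, and even a well-designed BRIL junction probably flexes. Six days could buy an unbuildable carrier.

I'll change the construct first. I'll transplant the uncoupling protein's loop, about 20 residues, in helical register without linkers, along with nearby supporting residues. Its nanobody needs the Fab-contacting framework residues of TC-Nb4, so that I can add NabFab and the elbow-stiffening nanobody. This can resolve side chains where BRIL doesn't, though the evidence is one carrier. Once activity matches wild type and all four components coelute, I'll book a pilot, and size the main session from the detail in the carrier's helices.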